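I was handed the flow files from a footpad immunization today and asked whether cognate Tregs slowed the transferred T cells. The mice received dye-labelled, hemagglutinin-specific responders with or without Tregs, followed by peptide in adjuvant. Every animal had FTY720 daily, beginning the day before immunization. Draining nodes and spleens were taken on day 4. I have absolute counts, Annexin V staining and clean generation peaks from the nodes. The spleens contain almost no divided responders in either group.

Can I trust one harvest? I would doubt it if divided cells could leave control nodes while Tregs held theirs back, since that can conceal suppression. Here FTY720 blocked exit in both groups throughout, and the spleens confirm that it worked. I will therefore compare the nodes directly, excluding Tregs, using responder counts and the expansion index, ΣNᵢ/Σ(Nᵢ/2ⁱ), where Nᵢ counts cells in generation i. If both are lower with Tregs and Annexin V is unchanged, I will report reduced proliferation under these conditions.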